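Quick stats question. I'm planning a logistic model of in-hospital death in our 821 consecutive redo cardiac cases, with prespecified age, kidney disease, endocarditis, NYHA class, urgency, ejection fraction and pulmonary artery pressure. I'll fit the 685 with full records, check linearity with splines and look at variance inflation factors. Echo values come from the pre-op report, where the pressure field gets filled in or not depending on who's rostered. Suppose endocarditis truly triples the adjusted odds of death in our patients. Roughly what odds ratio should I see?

You should see an odds ratio of about 3, give or take sampling error.

I did pause over the 136 patients you're dropping, since that's 17% of the series. To distort the odds ratio, though, having a full record would need to depend on death even after allowing for your predictors, as it might if the endocarditis patients who went on to die were selectively rushed past echo. Your gaps come from who was rostered to fill in the report, which has no evident link to who dies. The 685 should therefore behave like a random sample, and the cost is standard errors roughly 10% larger. The complete-case fit is fine.

How close you land depends on the numbers of deaths and endocarditis cases. If mortality is around 15 to 20% and about a hundred patients have endocarditis, the standard error of the log odds ratio would be roughly 0.3. An estimate of 3 would then carry a 95% interval of about 1.7 to 5.4.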